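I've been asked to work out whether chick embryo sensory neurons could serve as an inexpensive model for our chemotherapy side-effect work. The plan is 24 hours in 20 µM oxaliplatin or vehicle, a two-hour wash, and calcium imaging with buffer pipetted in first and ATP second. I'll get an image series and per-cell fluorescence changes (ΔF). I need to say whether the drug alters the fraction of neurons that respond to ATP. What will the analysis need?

My habit is to set the threshold at the buffer mean plus three standard deviations, which assumes that buffer produces only noise. In human iPSC-derived nociceptors, this exposure makes some cells truly respond to buffer. That knowledge covers one line and one way of pipetting, so for chick it is something to watch for.

The arithmetic would certainly carry over. If one cell in ten gives a buffer response of size A and the others give none, the mean is 0.1A and the standard deviation is 0.3A. My threshold becomes A, and I miss every ATP response smaller than that.

So first I need a ceiling on the threshold, chosen before I compare groups. It has to clear the buffer noise in vehicle wells and sit below convincing ATP responses. I'll calibrate it on our microscope and leave the settings alone afterward.

Second, I'll plot the ordinary thresholds for treated and vehicle wells from the same plate, then look through traces and images of the strongest buffer signals for drift or movement.

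Third, where the transients are real, I'll count a neuron when its ATP ΔF beats the lower of its well's threshold and the ceiling.

Fourth, I'll report the percentage whose buffer ΔF tops the ceiling. Those cells could swell the ATP count, so I'll redo the comparison without them.

Fifth, I'll recount with no ceiling and with several, each with and without those cells. Capping is a reasonable procedure, but how many true responders it retrieves isn't settled. Recounting tells me whether my conclusion depends on the rule, though it can't tell me why cells respond. I won't trust a difference that needs one particular ceiling or the buffer responders.

For TRPV1, I could silence buffer responses with 3 µM tetrodotoxin, but I can't assume it spares ATP responses. I'll rely on analysis, then. Quiet wells keep the ordinary threshold, technically noisy wells keep theirs while I fix the imaging, and wells with real buffer transients get the cap.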